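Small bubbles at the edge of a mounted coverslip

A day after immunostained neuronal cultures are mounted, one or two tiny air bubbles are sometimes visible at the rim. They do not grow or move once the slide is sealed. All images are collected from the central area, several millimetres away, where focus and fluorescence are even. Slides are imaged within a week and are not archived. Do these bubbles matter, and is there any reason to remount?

No, these bubbles don't matter, and there is no reason to remount. They are stable and well away from the area you image, whereas lifting the coverslip could tear the neurons. Carry on as you are, storing the slides flat and dark at 4°C.

I would only reconsider in two situations:

- If a bubble grows or air creeps inward, the seal is probably leaking, so reseal the edge and image that slide promptly.
- If air reaches cells you need, remove the sealant, soak the slide in PBS until the coverslip floats free, and remount.

For fewer bubbles next time, let the mountant reach room temperature without shaking it, and lower the coverslip slowly from one edge.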